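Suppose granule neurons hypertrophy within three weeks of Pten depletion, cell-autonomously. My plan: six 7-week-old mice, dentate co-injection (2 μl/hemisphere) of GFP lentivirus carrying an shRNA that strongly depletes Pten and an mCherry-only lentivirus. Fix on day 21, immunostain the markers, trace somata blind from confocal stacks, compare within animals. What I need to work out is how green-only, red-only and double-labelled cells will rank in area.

Green-only and double-labelled cells both carry the hairpin, so both will lose Pten, releasing PI3K–Akt–mTOR signalling and promoting growth. Three weeks allows time for the hypertrophy. Red-only cells retain Pten, and because the effect is cell-autonomous, enlarged neighbours will not make them grow. Adding the mCherry virus should neither reverse the knockdown nor add to it.

The hairpin could also silence unintended transcripts. To upset the ranking, though, that would have to cancel the growth caused by strong Pten depletion, and nothing here suggests such an effect. Any additional off-target growth would leave the order unchanged, and either effect would be shared by the two GFP-positive classes. It is no reason to alter the prediction.

I will compare class means within each of the six mice, expecting the double-labelled estimate to be noisier if those cells are scarce. Green-only and double-labelled somata should be about equal in area, and both should be clearly larger than red-only somata, which should remain normal in size.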